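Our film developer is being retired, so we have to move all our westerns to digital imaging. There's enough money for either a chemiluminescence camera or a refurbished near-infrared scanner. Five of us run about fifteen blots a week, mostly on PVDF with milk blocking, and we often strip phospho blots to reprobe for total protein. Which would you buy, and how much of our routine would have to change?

I'd buy the near-infrared scanner, provided it comes with a warranty, supported software and available parts. Reading phospho and total protein together in two channels would eliminate most of your stripping and improve quantification, and fifteen blots a week is well within its capacity.

Your gels and transfers stay the same, but a few things change:

- Switch to low-fluorescence PVDF or nitrocellulose, because ordinary PVDF can give high background.
- Buy cross-adsorbed 680 and 800 nm secondaries, starting at 1:15,000. Put the phospho signal in the cleaner 800 channel.
- Pair phospho and total primaries from different host species. Check your stocks now, as replacements could be the main hidden cost.
- Milk often works, but use BSA or a commercial TBS blocker for phospho blots. Block without Tween, then include 0.1 to 0.2% with antibodies, adding 0.01% SDS to the secondary on PVDF.
- Label with pencil and trim off the dye front, since ink and bromophenol blue fluoresce.

Compare your main antibodies against film before the developer goes, and test each pair separately and together in case they compete.

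The camera is the better buy if many targets need your strongest ECL and long exposures, or if your essential antibody pairs are all rabbit. Your routine would then barely change, stripping included.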